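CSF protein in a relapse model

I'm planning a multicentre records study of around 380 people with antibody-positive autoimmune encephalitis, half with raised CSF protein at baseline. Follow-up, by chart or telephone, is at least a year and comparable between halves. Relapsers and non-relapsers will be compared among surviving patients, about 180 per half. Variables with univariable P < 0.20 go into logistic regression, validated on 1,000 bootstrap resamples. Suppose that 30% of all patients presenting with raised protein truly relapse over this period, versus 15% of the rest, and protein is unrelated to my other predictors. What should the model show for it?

The expected effect follows from the two risks. Odds of 30/70 against 15/85 give an odds ratio of about 2.4, corresponding to a risk ratio of 2.

Restricting the analysis to survivors could distort this, because patients who die lose the opportunity to relapse. Here, however, only about ten of 190 patients are lost from each half. If none of them had relapsed, the risks among survivors would be about 31.7% and 15.8%, giving an odds ratio of 2.5. Even if all ten deaths with raised protein followed a relapse and none of the other ten did, it would still be about 1.9. Mortality would have to be much heavier or more uneven to erase the association. Comparable follow-up likewise leaves little room for one half to accumulate more recorded relapses simply by being watched longer.

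Univariable screening can also make predictor selection unstable, but this mainly affects weak effects. Roughly 54 relapses against 27 give a log odds ratio of 0.89 with a standard error near 0.26, so protein would almost always pass P < 0.20. As it is unrelated to the other predictors, adjustment should change it little, although strong predictors can move a conditional odds ratio slightly further from one.

The model should therefore retain raised CSF protein as an independent predictor of relapse, with an odds ratio of about 2.4 to 2.5, a rough 95% confidence interval of 1.4 to 4.1, and a typical P value near 0.001. Power at the 5% level is roughly 90%, and the bootstrap should show a positive coefficient in nearly all resamples.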